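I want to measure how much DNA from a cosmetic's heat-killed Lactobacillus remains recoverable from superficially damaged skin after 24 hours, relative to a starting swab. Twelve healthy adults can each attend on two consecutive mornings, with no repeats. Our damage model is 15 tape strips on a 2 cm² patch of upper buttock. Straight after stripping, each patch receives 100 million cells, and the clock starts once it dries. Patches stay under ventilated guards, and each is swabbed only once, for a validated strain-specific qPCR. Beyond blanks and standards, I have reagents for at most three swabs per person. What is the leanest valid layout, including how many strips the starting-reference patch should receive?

The required quantity is a within-person ratio of copies recovered at 24 hours to copies recovered just after drying. Swabbing removes material, and each patch is sampled once, so at least two dosed patches are needed per person.

An unstripped reference might seem sufficient because the applied dose is identical. However, stripping changes surface moisture, roughness and adhesion, and therefore potentially the fraction a swab collects. An intact reference would mix that difference with loss over time. The reference therefore needs the same 15 strips.

The strongest objection is that equal stripping may still fail to give equal recovery. Freshly stripped skin can be moist, whereas a day later dried exudate and early repair may hold cells more firmly. A lower count could then occur with the DNA still present. This would undermine a claim about total DNA remaining, but the stated endpoint is recoverable DNA, and becoming inaccessible to a swab is part of that outcome. A third patch, stripped on the first day and dosed on the second, would help explain the loss without being necessary to measure it.

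An undosed patch also adds little. The assay is validated as strain-specific, so resident lactobacilli should not contribute, and the blanks cover reagent contamination. Guards limit rubbing and transfer, while random allocation of matched sites turns local skin differences into scatter across the twelve ratios. Heat-killed cells cannot multiply and inflate the later count.

Use two patches and two swabs per person, 24 swabs in total. On the first morning, give both patches 15 strips and the full dose, randomly assigning matched left and right sites to the time points. Swab the reference once dry and the other identically 24 hours after drying. The paired ratios can be taken with confidence as the fraction remaining recoverable.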